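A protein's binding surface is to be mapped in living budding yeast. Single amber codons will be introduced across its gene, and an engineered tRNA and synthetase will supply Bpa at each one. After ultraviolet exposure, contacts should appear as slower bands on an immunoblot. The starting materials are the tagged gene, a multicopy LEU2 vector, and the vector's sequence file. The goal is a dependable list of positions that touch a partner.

The LEU2 marker deserves attention, since the DNA cloned with it can contain a leucine tRNA gene that maps may omit.

Question 1. Why is cloning straight into the vector risky?

Answer. On pESC-LEU, that gene is reported to make Bpa incorporation much less efficient, so true contacts could be scored as negative. Healthy growth would not exclude the problem, because readthrough without Bpa can yield functional protein that cannot cross-link.

Question 2. What must happen before the amber codons go in?

Answer. Search the sequence upstream of LEU2 for tRNA3-Leu, which in pESC-LEU begins 463 nucleotides from the start codon. If it is missing, proceed. Otherwise, inactivate it by removing the HpaI–SfoI fragment and ligating the purified backbone's blunt ends. Where those sites are absent or repeated, use inverse PCR and leave the LEU2 promoter intact. Sequence the new junction and retest leucine selection.

Question 3. How certain is the benefit?

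Answer. Support comes from a single vector, with neither a fold change nor an established mechanism. To find out locally, place one amber allele in the old and new backbones and compare full-length protein with and without Bpa.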